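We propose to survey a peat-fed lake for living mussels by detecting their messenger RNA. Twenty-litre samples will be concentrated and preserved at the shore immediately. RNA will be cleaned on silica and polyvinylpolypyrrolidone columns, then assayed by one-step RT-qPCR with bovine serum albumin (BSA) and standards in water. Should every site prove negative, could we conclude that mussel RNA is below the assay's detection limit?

Decay in transit is the obvious objection, and immediate preservation answers it. My concern is that the limit comes from clean solutions, while the samples are concentrates. Anything that accompanies a target and hampers the detecting enzyme makes such a limit optimistic. Blood glutathione assays, for example, read low after dichloromethane extraction, probably because traces of solvent inhibit an enzyme that untreated standards leave unharmed.

Here I suspect humic substances from the peat, which could make an inhabited lake look empty. For viral RNA in water concentrates, they can outlast both columns, and BSA alone may give little relief. T4 gene 32 protein can gain several cycles, though findings conflict and transfer to mussel RNA needs testing.

Please include it at 25 ng/µL alongside 400 ng/µL BSA, in standards as well. Spike the mussel target into extracts and water, with and without the new protein. Dilute or repurify extracts lagging by over two cycles, and report negatives that remain inhibited as inconclusive.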